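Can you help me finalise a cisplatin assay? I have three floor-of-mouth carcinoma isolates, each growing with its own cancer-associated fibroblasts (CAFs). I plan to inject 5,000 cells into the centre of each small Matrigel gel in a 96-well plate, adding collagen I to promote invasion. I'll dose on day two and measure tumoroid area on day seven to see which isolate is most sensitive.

You could end up crediting cisplatin with shrinkage caused by the gel. With cultures like yours, collagen brings contraction and breakdown at about day five, before your readout. Leave it out. Set 30 µL of pure 4 mg/mL Matrigel for two hours, then spot your 5,000 cells on the surface, the arrangement known to hold for seven days. Plain serum medium won't produce invasion, so feed complete Endothelial Cell Growth Medium 2 blended 1:1 with CAF-conditioned DMEM/F12 containing 10% serum. Keep your dosing schedule and compare the isolates on those gels.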